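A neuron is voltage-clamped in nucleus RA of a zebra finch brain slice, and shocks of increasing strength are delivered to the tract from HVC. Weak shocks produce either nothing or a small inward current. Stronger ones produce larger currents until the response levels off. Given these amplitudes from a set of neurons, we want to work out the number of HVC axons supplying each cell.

Suppose a cell receives N axons, each contributing a mean current q. Only a fraction f remain continuous between electrode and cell. With linear summation,

Imax = f × N × q.

Thus Imax/q gives fN, a lower bound on N. Stronger shocks cannot restore f, which is set during slicing.

Now consider a straight axon meeting the slice plane at angle θ. It crosses the whole thickness t within a distance

L = t/tan θ.

For t = 300 µm and θ = 26°, L is about 600 µm, short of an electrode 1 mm away. What matters is therefore the direction of the fibers. Two nuclei can be equally far from the midline, as HVC and RA roughly are, while their axons curve out of the parasagittal plane.

The procedure follows from these relations.

1. **Raise f by reducing the mismatch.** Halve the brain at the midline and glue each half dorsal side down on a roughly 26° incline, most naturally taken as medial face against it and dorsal edge lowest. Cut at 300 µm. Select the section richest in incoming fibers and RA, which should span over 600 µm.
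2. **Measure q.** Clamp at −70 mV, block fast inhibition, and stimulate about 1 mm dorsal to RA. Average the successes when 25–75% of trials fail.
3. **Measure Imax.** Require a plateau that holds when intensity is tripled.
4. **Test the plane.** The 26° value comes from informal observation, and the geometry above does not prove it. Cut opposite hemispheres flat and inclined. With N and q comparable, the ratio of their maxima estimates the ratio of their surviving fractions. Absent an improvement, recheck the direction and try adjacent angles. Then hold the plane constant.
5. **Divide.** Use Imax over the age-matched mean q, and compare with 1/mean(q/Imax) from within-cell pairs.

The equations are general, but the angle belongs to this pathway and species.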